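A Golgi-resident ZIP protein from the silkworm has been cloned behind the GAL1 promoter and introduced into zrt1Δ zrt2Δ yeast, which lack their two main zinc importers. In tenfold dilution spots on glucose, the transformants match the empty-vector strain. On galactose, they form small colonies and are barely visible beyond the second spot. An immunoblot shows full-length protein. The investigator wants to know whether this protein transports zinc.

The telling detail is the protein's residence in the Golgi. A ZIP there moves zinc from the lumen into the cytosol, changing two pools at once. Poor growth is easily blamed on a drained Golgi or on expression burden, yet excess cytosolic zinc can apparently slow even an uptake-deficient host. Record the result as unresolved and test whether removing zinc helps.

Spot matched dilutions of both strains on plain galactose medium and on galactose containing 20 µM TPEN. This chelator enters cells, whereas EDTA mainly restricts the external supply. Reduce the dose if the vector strain struggles.

Compare the gap between the strains on the two media, and above all require that the ZIP strain itself grow better on TPEN. Inhibiting the control also narrows the gap. True rescue is informative because taking zinc from zinc-poor cells should not ease the burden of making a foreign protein.

If plates allow, add a galactose condition with 3 mM ZnCl₂, since lower doses may reveal nothing. Worsening supports a TPEN rescue, but alone it could reflect two unrelated stresses, and it need not imply surface localization. Improvement with zinc suggests organelle depletion. No response to either treatment leaves the question open.

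Then examine both pools in induced cultures against the vector. A ZRT1 promoter-luciferase reporter should dim as cytosolic zinc rises. Alkaline phosphatase activity, an indirect gauge of secretory zinc, should also fall. Measure it as p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. A fall does not show that depletion limits growth.

Describe TPEN rescue alone as consistent with zinc transport into the cytosol. Zinc sensitivity and decreases in both assays strengthen that conclusion. The pattern rests on one transporter, TPEN binds other metals, and growth does not establish localization, so zinc add-back and a transport-dead mutant are worthwhile controls.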